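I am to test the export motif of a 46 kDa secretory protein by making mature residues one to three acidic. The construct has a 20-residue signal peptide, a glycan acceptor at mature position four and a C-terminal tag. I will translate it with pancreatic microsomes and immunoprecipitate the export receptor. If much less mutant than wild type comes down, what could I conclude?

I would be resting a mechanism on one alteration, without testing what it ought to leave alone. Functions packed into one stretch of protein can fail together, and the intended target takes all the blame. I remember a domain swap meant to stop cleavage of the fly receptor Robo3. It leaves cleavage intact but removes binding to a partner that raises surface levels, so weak signalling could be misread as a need for cleavage.

My bystander is the glycosylation site. If its sugar helps folding or binding, I could overstate the motif's importance. So far, I could conclude only that those three residues matter somehow.

Acidic residues just after the cleavage site can leave the adjoining sequon unused, though it is intact and cleavage proceeds. I couldn't have guessed that, since wild type can acquire its sugar with the receptor binding right beside it. Other acidic mutants keep theirs, so I must check mine.

I'll change the acceptor to glutamine in both backgrounds and compare proteinase K-protected bands, running the 26 kDa marker off the gel. If my mutant matches both standards, 2–3 kDa below wild type, and only wild type drops with Endo H, the glycan is missing. I'll then confirm that the glycan-free standard binds, and compare the two motifs in that background.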